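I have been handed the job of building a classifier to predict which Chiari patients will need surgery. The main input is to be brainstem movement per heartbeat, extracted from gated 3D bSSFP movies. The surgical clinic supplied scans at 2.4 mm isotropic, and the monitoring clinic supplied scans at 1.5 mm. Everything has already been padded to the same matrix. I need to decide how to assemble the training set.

Voxel size tracks the outcome here. Phase-based optical flow reads motion from intensity changes, so I cannot assume partial volume dampens it. Above roughly 1.8 mm, displacement can come out inflated despite equal matrices and smoothing in millimetres. My classifier could simply learn the protocol. The evidence is only qualitative, so I have no factor to divide by. I will request surgical cases acquired at 1.5 mm before training. The coarse scans stay out unless repeated scans of one volunteer at both resolutions agree within scan-rescan variability.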